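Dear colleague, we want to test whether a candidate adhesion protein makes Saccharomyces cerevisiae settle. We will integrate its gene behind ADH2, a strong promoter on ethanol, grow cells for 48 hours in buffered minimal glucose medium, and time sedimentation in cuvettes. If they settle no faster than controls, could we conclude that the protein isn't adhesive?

Your inference borrows a promoter's strength from cells that were fed differently, and earlier feeding can govern later responses. Fat from fasted rats can ignore a hormone that affects fat from fed ones in identical dishes, probably for want of a signalling protein. Your cells will have just exhausted glucose, so a negative might mean only that they made little protein.

Indeed, ADH2 gives about thirtyfold less expression in these batches than in ethanol-grown cultures. Use SSA1 first, since it rises across the shift and peaks near 48 hours, whereas HXT7 peaks near 24. Those timings come from limited reporter data, so confirm that your protein is on the cell surface at harvest before interpreting a failure to settle.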